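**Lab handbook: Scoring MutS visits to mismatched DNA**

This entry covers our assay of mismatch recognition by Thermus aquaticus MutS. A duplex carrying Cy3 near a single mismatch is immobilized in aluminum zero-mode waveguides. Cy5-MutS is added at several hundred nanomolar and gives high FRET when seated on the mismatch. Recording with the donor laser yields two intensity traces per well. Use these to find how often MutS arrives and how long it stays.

Binding at the mismatch lowers the donor while raising the acceptor, whereas MutS stuck to the waveguide raises only the acceptor, even under donor-only excitation. Both increase FRET efficiency, so an efficiency cutoff creates false visits and joins real ones. Steps 4 and 5 are the core of the remedy.

1. **Correct both channels for background and bleed-through.** Then look for acceptor drift over a steady donor. This indicates sticking, which varies too much for constant subtraction to remove.

2. **Exclude donor blinks and bleaching.** Combined with stray acceptor light, they resemble binding. Recognize them by the donor reaching background, below its bound level. Total intensity is unreliable because sticking inflates it.

3. **Find each molecule's unbound donor intensity, D0.** Illumination differs among wells. Use the median of the upper plateau, because the brightest frame is biased by noise.

4. **Calculate M = A × (D − D0)² for every frame.** Here A and D are the acceptor and donor intensities. Without a donor drop, the squared term stays near zero. True binding makes both factors large.

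5. **Choose one threshold per trace and call frames above it bound.** Place it between the baseline and clearly anticorrelated events. Begin at one eighth to one quarter of the bound level, the calculated value for a half-occupied frame, provided this clears the noise. Never pool raw M across wells, since it scales with brightness cubed.

6. **Overlay the calls on both channels.** Concentrate on the waviest traces. Visits should open and close with opposing steps, and acceptor-only excursions should remain unbound.

7. **Run controls.** Support for M is limited to example protein–RNA traces, without error rates. A matched duplex with labeled MutS at the working concentration should give essentially no events. Protein-free wells cannot reveal sticking. For simple binding, the arrival rate should scale with concentration while bound lifetimes hold steady.

8. **Respect the limits.** M needs a stable D0 and a clear donor drop, so it may miss low-FRET binding away from the mismatch. Never convert it to distance. If acceptor baselines are flat, an efficiency cutoff midway between the two states is sufficient.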